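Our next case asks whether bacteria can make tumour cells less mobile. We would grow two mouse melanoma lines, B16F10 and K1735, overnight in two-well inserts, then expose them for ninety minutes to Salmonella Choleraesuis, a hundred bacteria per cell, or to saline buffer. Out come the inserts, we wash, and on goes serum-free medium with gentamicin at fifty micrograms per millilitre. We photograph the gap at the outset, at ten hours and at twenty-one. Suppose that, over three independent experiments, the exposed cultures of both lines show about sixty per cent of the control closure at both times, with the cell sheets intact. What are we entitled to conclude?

A melanoma cell at the edge spends ninety minutes among bacteria, some of which invade it. It is then washed and finds open space in serum-free medium. Gentamicin kills the bacteria outside but largely spares those within, so an invaded cell remains infected while its movement is measured. Controls undergo the same washing, starvation and antibiotic exposure.

The cell could also help fill the gap by dividing, and infection might slow division. To explain the whole result, however, division would have to supply at least forty per cent of control closure and be abolished by infection. Some cells already committed to the cycle will divide, but they are crowded and deprived of serum, and ten hours is less than a typical doubling time even with serum. A growth effect should also become more prominent by twenty-one hours, whereas the deficit is fully present at ten and stays proportionally constant. Proliferation is therefore probably a minor contributor.

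Alternatively, the infected cell might be dying. Enough death to remove forty per cent of closure should produce rounding, holes or retreating edges over twenty-one hours. Intact sheets argue against that, although they do not exclude sublethal stress.

The reasonable conclusion is that Salmonella exposure reduces collective migration in both lines, by roughly forty per cent as measured by gap closure under these conditions. The experiment does not identify the mechanism, show that invasion is required, or establish reduced metastasis in an animal.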